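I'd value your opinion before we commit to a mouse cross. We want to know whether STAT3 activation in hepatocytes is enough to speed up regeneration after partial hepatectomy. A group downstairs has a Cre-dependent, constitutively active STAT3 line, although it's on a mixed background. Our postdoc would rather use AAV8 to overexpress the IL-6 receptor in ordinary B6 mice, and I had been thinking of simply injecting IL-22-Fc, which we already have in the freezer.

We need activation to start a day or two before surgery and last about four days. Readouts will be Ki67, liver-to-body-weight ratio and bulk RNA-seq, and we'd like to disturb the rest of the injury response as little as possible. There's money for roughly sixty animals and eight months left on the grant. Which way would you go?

I'd use the STAT3 line but skip the cross, and deliver Cre with AAV8-TBG-Cre. Of your three options, only that one directly tests whether hepatocyte STAT3 is sufficient. Give about 1 × 10^11 genome copies intravenously, with littermates of the same genotype receiving AAV8-TBG-null. Randomizing within litter and sex largely handles the mixed background.

The compromise is timing. I'd inject about seven days before surgery to allow recombination and let the vector response settle, so activation starts early and stays on. Livers may therefore be growing before surgery, so save the resected lobes as each animal's baseline. Ask now how many adults are available, and check the allele, since STAT3C can still depend partly on upstream phosphorylation.

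Spend about eight mice confirming recombination and induction of targets such as Socs3. Then use six per group at 36, 48 and 96 hours after two-thirds hepatectomy, plus six per group without surgery, leaving four spare. The early point matters because faster regeneration could be invisible at the usual proliferation peak. Keep the surgeon and time of day constant.

If the four-day window is essential, or the mice can't be ready within about three months, use IL-22-Fc in B6 mice against a matched Fc control, starting a day before surgery and piloting the dose against liver phospho-STAT3. It also acts on gut and pancreas and engages other pathways, so your conclusion would be about IL-22. I'd drop IL-6 receptor overexpression, which still depends on ligand and alters the very injury response you want to preserve.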